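A muscle biologist would naturally trust a manufacturer's advice to deliver DNA to cells in suspension. Yet C2C12 muscle precursors treated this way with the polymer GenJet often stay rounded and form few fibres, possibly because detachment and concentrated polymer stress them.

Someone preparing tissue for RNA sequencing might equally trust ice to keep cells unchanged while they are separated. Even cold cells, however, switch on stress genes, which then appear native to the tissue. In each case, the procedure leaves a mark that looks like a property of the cells.

**Exercise**

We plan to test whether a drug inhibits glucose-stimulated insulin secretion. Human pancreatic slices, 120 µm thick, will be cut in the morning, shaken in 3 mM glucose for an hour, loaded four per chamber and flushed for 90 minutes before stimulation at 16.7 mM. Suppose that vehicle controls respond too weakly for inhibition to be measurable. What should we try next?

**Solution**

The assay closely follows rough treatment, when cells often do their specialised work badly. The blade stands where detachment and dissociation stood above, and weak secretion resembles the missing fibres. We might discard a good donor's tissue as unresponsive.

Muscle precursors can be transfected while attached, but slices must be cut, so our remedy is time. Cutting temporarily dampens their glucose response, probably through stress, and preincubation and flushing do not seem to reverse this. Culture the slices for about 24 hours at 30 °C on coated, gas-permeable 35 mm dishes, at most three in 1 mL of medium with protease inhibitors. Change the medium every 8–12 hours. Then repeat the usual washes, and confirm clear glucose and KCl responses in the controls before testing the drug.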